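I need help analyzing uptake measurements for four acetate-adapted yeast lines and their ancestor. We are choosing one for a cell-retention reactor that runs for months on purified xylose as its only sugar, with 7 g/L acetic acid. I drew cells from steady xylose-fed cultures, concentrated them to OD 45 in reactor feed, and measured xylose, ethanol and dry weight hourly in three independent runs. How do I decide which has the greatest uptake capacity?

The first thing I check in a dense assay is whether the cells start in the state that matters for the process. Where a feed supplies glucose ahead of xylose, strains can differ in how quickly they change over in acid, and both glucose-grown and xylose-grown inocula are needed. Your reactor receives only xylose, so its population stays induced. Fully induced capacity is the quantity you want, and you have already measured it.

Analyze the data you have. Choose one window beginning at resuspension and ending while every vessel still contains xylose. For each run, compute q = xylose consumed per liter / (hours elapsed × mean dry weight per liter). Express each line relative to the ancestor, with uncertainty based on the independent runs, and treat lines you cannot distinguish as tied. Check that fast uptake comes with an acceptable ethanol yield.

Then take the leader into a small retention reactor to confirm that it maintains its biomass and volumetric rate. You do not need another preculture condition.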